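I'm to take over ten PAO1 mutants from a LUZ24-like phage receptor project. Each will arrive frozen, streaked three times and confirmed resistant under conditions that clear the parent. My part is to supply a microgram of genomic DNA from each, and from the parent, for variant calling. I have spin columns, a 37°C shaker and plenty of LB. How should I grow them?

This host and phage in rich broth give me pause, since nutrition can hide the difference between sensitive and resistant cells. Exponential PAO1 in LB carries around a tenth as much Psl receptor as in minimal medium, which is probably why sensitive cells can crowd out mutants. With results mixed among labs, one should verify clearing and keep that medium through selection and retesting.

But the harm requires a phage challenge, and those steps will be finished. My cultures may well pass through a Psl-poor phase, yet that won't alter the sequence I'm reading.

LB will do. I'll inoculate 5 mL from a single colony of each strain, shake overnight without phage, extract and quantify the DNA, and submit all eleven samples together.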